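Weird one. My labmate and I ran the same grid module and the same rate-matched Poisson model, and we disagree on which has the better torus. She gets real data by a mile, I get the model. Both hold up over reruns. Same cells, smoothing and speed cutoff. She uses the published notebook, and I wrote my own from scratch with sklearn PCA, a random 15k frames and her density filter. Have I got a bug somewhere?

Probably not. My bet is your random 15k frames, since the published notebook takes the 15,000 most active. That favours real data, probably by picking peaks of shared oscillations, when patterns are most reliable. In a plain Poisson model it picks chance excess spikes, so random frames work better, even with matched rates.

Swap frame indices and rerun both datasets through both scripts. If the winner follows the indices, that's it. Otherwise, compare outputs stage by stage, starting with z-scoring before PCA (sklearn only centres), then the six components, whitening and cosine distance.

Report both selections over about 20 simulations and draws, each against its own time-shifted shuffles, because neither is neutral. As a control, multiply the model's rates by one shared, rectified sum of cosines averaging one, at your spike spectra's peaks (typically near 4 and 8 Hz), before drawing spikes. It should respond to selection like the recording. The recording's normalised population rate over time is an alternative multiplier.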